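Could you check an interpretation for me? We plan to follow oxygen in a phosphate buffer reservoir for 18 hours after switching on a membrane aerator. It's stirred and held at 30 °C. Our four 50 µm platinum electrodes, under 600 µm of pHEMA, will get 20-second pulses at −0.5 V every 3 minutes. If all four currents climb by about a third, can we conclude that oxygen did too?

Consider how much work the sensors will have done by the end, with 360 pulses each. Whenever taking a reading acts on the detector, a small part of that action may persist, and late readings then come from a different instrument than early ones. Replicates won't expose this if they all share the same history.

For your design, the change is a growth in current magnitude. Reactive products of oxygen reduction may modify the polymer, although that is unproven. A provisional figure is 0.1% per pulse, or about 36% over your run. You could therefore credit the aerator with the whole rise when it had done nothing.

Frequent pulsing can imitate rising oxygen even when the gaps allow full replenishment, so set the schedule by the number of pulses you can afford. The minimum interval is kT/E, where k is the percentage drift per pulse, T the duration and E the percentage error you can accept. For 1,080 minutes and 3%, that gives 36 minutes. I'd go hourly, since the estimate rests on little evidence.

Read each sensor in air-saturated buffer at 30 °C before and after the run. If those values agree and the reservoir current still climbs by a third, you have good grounds for saying that oxygen rose.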